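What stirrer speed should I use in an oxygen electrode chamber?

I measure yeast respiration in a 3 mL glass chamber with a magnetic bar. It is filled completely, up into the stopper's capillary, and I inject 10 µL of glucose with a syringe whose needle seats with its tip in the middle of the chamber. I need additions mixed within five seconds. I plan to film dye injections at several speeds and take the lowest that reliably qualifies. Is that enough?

Yes, a straightforward speed series is right for this chamber.

It would fall short if you were dripping reagent into an open, stirred vial. There, a fall of a few centimetres can speed mixing as much as doubling the rpm, or more, while doing little under weak stirring, so you would have to vary height and speed jointly. Your chamber is full and the needle delivers inside the liquid at a fixed point. There is no falling drop and no release height to investigate.

You can proceed as planned:

1. Fill the chamber with your usual medium at the working temperature, using the same bar and stopper as in the assay. Remove any bubbles.

2. Light it evenly from behind and fix the camera in place. If the curved glass causes reflections, a flat-sided water bath helps, provided the assembly can be immersed.

3. Choose at least three speeds at which the bar turns steadily.

4. Seat the needle and inject 10 µL of dyed glucose stock at your normal plunger pace. Film at 240 frames per second. Make at least four runs per speed, with fresh medium each time, and keep recording until the colour has stopped changing.

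5. Select one image region that excludes the bar and needle. For each frame, compute the standard deviation of normalised intensity, using the green channel if the dye is red.

6. Average the last ten frames to get the fully mixed value. Measure the time from injection until the signal has covered 95% of the distance from its peak to that value and stays there.

7. Pick the lowest speed that beats five seconds by a comfortable margin relative to the variation among repeats.

Then run a yeast sample to confirm that the cells stay suspended and the oxygen trace is steady, and calibrate the electrode at that same speed.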